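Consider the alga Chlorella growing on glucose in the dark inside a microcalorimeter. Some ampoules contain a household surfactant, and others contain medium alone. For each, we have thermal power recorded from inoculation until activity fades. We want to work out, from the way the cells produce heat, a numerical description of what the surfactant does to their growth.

Released heat H tracks biomass, so remaining nutrient corresponds to H0 − H, where H0 marks exhaustion. Power is biomass times maximal rate r0 times saturation:

P = r0·H·(H0 − H)/(H0 − H + Hf).

The half-saturation constant Hf grows as apparent affinity weakens. At small H, the slope becomes r0·H0/(H0 + Hf). Early growth can therefore look normal when r0 and Hf rise together, and it contains no later phase's parameters.

Consequently, plot P against cumulative H, fit each peak or shoulder separately, and compare both r0 and Hf with the corresponding surfactant-free phase.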